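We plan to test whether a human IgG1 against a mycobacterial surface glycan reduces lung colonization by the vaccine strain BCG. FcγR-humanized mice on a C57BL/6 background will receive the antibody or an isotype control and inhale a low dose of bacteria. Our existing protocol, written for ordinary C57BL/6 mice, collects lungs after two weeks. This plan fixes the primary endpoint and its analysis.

The primary endpoint will provisionally be lung colony-forming units (CFU) on day 21, with 50 μg of antibody injected intraperitoneally one day before exposure and ten days afterward.

We are departing from the existing protocol because a shared background does not guarantee the same early burden. With aerosolized Mycobacterium tuberculosis Erdman, untreated humanized mice have fewer lung bacteria than wild-type mice at two weeks and draw level by four. Low control counts can leave little room to show a reduction, whereas the three-week schedule does reveal protection against Erdman. Whether either point extends to BCG is unproven, so we will start from that schedule and check it.

Beforehand, eight untreated humanized mice and eight matched wild-type mice, co-housed where possible, will share one BCG aerosol run at the intended inoculum. Their lungs will be plated on day 14.

The main analysis will report the difference in mean log10 CFU between the humanized treatment arms, with a 95% confidence interval. Unless the preliminary humanized counts are high and uniform enough to expose the expected reduction, necropsy stays on day 21.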